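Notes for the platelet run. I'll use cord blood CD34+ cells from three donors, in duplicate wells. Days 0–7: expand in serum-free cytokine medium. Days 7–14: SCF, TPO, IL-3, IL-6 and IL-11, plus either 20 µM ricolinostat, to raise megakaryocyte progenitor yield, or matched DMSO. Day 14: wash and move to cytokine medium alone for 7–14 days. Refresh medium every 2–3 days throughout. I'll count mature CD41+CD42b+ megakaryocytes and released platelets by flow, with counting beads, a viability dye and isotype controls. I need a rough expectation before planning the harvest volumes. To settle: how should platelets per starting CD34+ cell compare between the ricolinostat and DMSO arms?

Platelets per starting cell are the product of progenitor yield, the fraction that matures and platelets released per megakaryocyte. Donor and solvent effects largely cancel between arms, but drug effects on any of these terms do not.

One concern is that HDAC6 inhibition could impair maturation and proplatelet formation. Ricolinostat binds reversibly, however, and tubulin acetylation should reset within roughly hours to a day of washout. Inhibition would have to persist through much of the following 7–14 days to matter, which is unlikely.

The concentration is a larger concern. Ricolinostat is only about tenfold selective for HDAC6 over class I HDACs, and low-micromolar concentrations commonly inhibit growth of blood-derived cells. At 20 µM, replenished for a week in serum-free medium, substantial class I inhibition is expected, with arrest and apoptosis of dividing progenitors. Washout cannot restore those cells. The CD41+ percentage could rise while absolute numbers fall, and a doubling of that fraction would be cancelled by losing half the cells. A loss of at least that size is plausible here. Dying megakaryocytes also shed CD41+ fragments that viability dyes exclude poorly, potentially inflating the treated arm's platelet count.

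At 20 µM, the likelier result is fewer platelets per starting CD34+ cell than with DMSO, although the size of the difference requires a test. A tolerated dose could give more, roughly in proportion to the progenitor gain. Harvest volumes should be based on the DMSO arm until a titration, roughly 0.1–20 µM, establishes absolute viable progenitor counts on day 14. Platelets should be gated as platelet-sized CD41+CD42b+ events against a fresh platelet reference.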